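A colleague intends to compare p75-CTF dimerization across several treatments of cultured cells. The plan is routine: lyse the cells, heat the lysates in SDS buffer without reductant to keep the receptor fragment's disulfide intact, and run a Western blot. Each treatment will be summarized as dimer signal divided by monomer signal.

Unreduced p75-CTF from cell lysates can spread into a dense smear with only a weak monomer band, and a ratio taken from such a lane is hard to interpret. Sample buffer containing 1% β-mercaptoethanol appears to clear the lane while still showing the Cys257-linked dimer. The plan should include that option.

Why would it help? The fragment may be caught in large aggregates that a little reductant releases. It is also possible that the added monomer comes from breaking real dimers or links to other proteins. A cleaner lane cannot distinguish these explanations, and the choice of buffer doesn't require it to, provided the ratios are read as relative.

The choice rests on a direct check. Take two equal portions of a lysate that contains dimer, at 0% and 1% final, heat them the same way, and run them in distant lanes of one gel. If the reductant-free portion smears, and 1% lessens this without dimming the dimer near 50 kDa, adopt 1% for every treatment, state the final concentration, and compare only identically handled samples.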